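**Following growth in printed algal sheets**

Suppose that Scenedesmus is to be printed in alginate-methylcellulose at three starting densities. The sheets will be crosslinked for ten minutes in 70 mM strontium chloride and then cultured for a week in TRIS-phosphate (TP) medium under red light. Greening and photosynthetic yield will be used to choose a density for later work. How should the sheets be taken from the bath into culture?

Remove the strontium solution and add TP directly.

An extra step is needed when strontium-crosslinked Scenedesmus is bound for an RPMI-based co-culture medium. Moved straight into that blend, the algae look normal at first, but fail to grow and lose detectable photosynthesis within four days. Five minutes in TP immediately after crosslinking prevents the loss.

These sheets, however, enter TP as soon as they leave the bath and remain there, so a separate soak would add nothing. Place all three densities under the lamp and measure them as planned.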